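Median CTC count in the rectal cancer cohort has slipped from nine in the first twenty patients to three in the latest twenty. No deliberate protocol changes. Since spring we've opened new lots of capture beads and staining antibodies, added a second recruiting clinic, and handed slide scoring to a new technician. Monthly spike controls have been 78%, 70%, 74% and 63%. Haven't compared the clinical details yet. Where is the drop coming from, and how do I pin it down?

My best bet is a reagent lot, but the spikes don't establish that. Four noisy values hint at decline, and 78% to 63% cannot alone explain a threefold drop. However, bright cell lines can hide much larger losses of dim patient CTCs.

First, plot counts by date, marking each change, and split them by clinic. Medians of twenty skewed counts can move considerably by chance, so run a Mann-Whitney test too. Then work through these:

1. New beads or antibodies may miss dim cells. Cross old and new beads with old and new antibodies in triplicate, using a low-EpCAM line and, ideally, split patient blood. Replace whichever lot underperforms. If the old lots are gone, request different ones.
2. The new technician may score more strictly. Have both scorers read ten early and ten recent image sets blind. This is the quickest check, so start today. If they disagree, agree criteria and rescore the cohort.
3. The second clinic may handle blood differently. If only its counts are low, compare tube type, volume, transit time and temperature, then standardise them.
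4. The patients may differ. Compare stage and especially whether blood was drawn before or after chemoradiotherapy.

If counts remain low in comparable, untreated patients from the original clinic after rescoring, concentrate on the reagents. In future, overlap lots before switching.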